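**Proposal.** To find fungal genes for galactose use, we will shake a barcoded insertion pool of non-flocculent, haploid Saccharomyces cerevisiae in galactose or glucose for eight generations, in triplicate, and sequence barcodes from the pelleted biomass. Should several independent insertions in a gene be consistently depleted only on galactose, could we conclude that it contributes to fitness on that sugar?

**Review.** Reading a fungal competition from liquid biomass depends on the population staying mixed. In a mould such as Trichoderma atroviride, replicate scores can be almost unrelated, probably because hyphae remain connected and chance advantages among germlings accumulate. There, harvesting new spores from agar is preferable.

Your organism, however, buds off daughters that separate, and the strain doesn't flocculate. Each lineage is thus dispersed through the flask as many independent cells, which is the well-established setting for pooled liquid screens.

The inference would be sound. Agreement among insertions ties the defect to the gene, and the glucose comparison ties it to the sugar. Proceed with shaken cultures and sequence the pellets as proposed.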